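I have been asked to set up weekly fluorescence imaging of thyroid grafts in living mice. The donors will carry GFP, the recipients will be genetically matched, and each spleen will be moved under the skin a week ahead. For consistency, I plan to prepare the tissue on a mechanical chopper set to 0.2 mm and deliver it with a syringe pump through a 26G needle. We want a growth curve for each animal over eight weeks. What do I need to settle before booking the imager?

Mouse thyroid injected into the spleen as 0.2 mm pieces through a fine needle disappears within a month, whereas 0.5–0.7 mm pieces through wider needles survive. My settings could leave me photographing empty spleens for half the series.

A steady pump gives me no assurance here. Cutting may ruin too many follicles, or the fragments may be lost or damaged in delivery. Larger pieces and a wider bore make sense either way.

Results vary from lab to lab, and my equipment needs its own check. I will pump equal masses of 0.2 and 0.7 mm pieces through the same 20G needle, section some spleens on day one, and count intact follicles in the others at four weeks. Tissue absent on day one would point to delivery or retention. If only the small pieces vanish later, that points to size, while similarly high counts would clear the fine chop for that needle.

I am changing the chopper setting to 0.7 mm and ordering 20G needles for the imaging series.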